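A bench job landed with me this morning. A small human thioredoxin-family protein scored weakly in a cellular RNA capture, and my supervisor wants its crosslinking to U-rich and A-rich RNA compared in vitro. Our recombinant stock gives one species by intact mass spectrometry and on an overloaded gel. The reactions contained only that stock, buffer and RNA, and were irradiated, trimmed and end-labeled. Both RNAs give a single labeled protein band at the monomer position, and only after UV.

My one question is whether total protein is a fair denominator. It misleads when a rare form with different mobility carries the label, as can happen with material pulled from cells. Then each form needs matching to its own radioactive band. This stock is a single species, however, and the label runs with it, so that concern does not apply.

I'll divide the background-corrected monomer counts by the protein loaded and compare the two RNAs directly. I'll describe the values as relative crosslink labeling in vitro, since they do not measure affinity.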